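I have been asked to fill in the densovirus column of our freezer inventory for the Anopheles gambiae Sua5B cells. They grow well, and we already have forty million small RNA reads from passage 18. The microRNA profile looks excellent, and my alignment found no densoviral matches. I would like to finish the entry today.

Infected mosquito cells can make essentially no densoviral small RNAs, even when another infected stock of the same line makes plenty. Nobody knows how often this happens, so my forty million reads cannot clear these cells. I need to test our own stock by RT-PCR, using random-primed cDNA from total RNA, two viral amplicons, a ribosomal protein gene, and positive, water and no-reverse-transcriptase controls. A confirmed positive will override the empty alignment, and a controlled negative will justify "virus not detected." Today I can only write "undetermined; no viral small RNAs detected."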